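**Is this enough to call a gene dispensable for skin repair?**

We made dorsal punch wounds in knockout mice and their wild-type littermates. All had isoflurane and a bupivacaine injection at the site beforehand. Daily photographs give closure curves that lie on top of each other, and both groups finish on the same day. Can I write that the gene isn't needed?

**Best answer:** Not yet. Bupivacaine can slow early closure for days and remove the wild type's advantage without shifting the final closure day, so giving it to everyone doesn't cancel it out. Reports differ between labs, so test it yourself.

Randomise both genotypes concurrently to bupivacaine or saline, with the same vet-approved alternative analgesia throughout. Compare the genotype gaps over days 0–5. If the drug slows wild types and narrows the gap, it is masking a difference. Meanwhile, write: "No difference was detected under local bupivacaine, which may mask one. The gene's contribution remains unresolved."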